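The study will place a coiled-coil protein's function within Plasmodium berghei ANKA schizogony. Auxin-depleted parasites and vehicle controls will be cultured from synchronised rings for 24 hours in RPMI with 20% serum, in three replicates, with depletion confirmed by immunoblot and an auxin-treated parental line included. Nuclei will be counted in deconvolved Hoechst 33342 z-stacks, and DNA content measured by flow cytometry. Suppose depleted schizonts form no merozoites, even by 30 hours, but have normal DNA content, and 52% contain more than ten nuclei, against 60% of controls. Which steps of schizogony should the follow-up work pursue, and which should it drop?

Normal DNA content, many nuclei and no merozoites point towards failed segmentation, provided the comparison with controls is fair. It would mislead if the most advanced controls had ruptured, leaving only immature cells to count. However, P. berghei schizonts generally remain unruptured in ordinary culture, so mature controls should still be present at 24 hours. Simple delay is also a poor explanation, since depleted parasites have replicated their DNA by then and still produce nothing six hours later. The treated parental line covers auxin toxicity.

The threshold of ten nuclei could conceal a missing round of mitosis. Yet this species typically makes only about twelve to eighteen merozoites, so losing a full doubling would push most schizonts below the threshold. A fall from 60% to 52% is far too small for that, and even if reproducible it cannot explain a complete absence of merozoites.

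The remaining issue is what has been counted. Hoechst reveals DNA masses, but not the membranes around them. Plasmodium keeps its nuclear envelope during mitosis, and separating the chromosomes is a distinct event from dividing that envelope. Genomes could therefore move apart while remaining in connected lobes or a shared compartment, and deconvolution would still display them as separate nuclei. Flow cytometry measures total DNA per infected cell and would also read normal. Because connected nuclei cannot be packaged individually, failed nuclear fission could produce every stated observation. The last nuclear divisions also overlap with budding, so timing does not separate these explanations.

Follow-up should consequently pursue both completion of nuclear division and segmentation, including inner membrane complex assembly and basal complex constriction. Serial-section or volume electron microscopy of arrested schizonts should come first, because it can show envelope continuity and daughter budding in the same cells. Growth, DNA replication and bulk chromosome separation can be dropped with good confidence, as can egress, which lies downstream of the block. Segmentation is the likelier site of action, but excluding nuclear fission on these counts risks misplacing the protein.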